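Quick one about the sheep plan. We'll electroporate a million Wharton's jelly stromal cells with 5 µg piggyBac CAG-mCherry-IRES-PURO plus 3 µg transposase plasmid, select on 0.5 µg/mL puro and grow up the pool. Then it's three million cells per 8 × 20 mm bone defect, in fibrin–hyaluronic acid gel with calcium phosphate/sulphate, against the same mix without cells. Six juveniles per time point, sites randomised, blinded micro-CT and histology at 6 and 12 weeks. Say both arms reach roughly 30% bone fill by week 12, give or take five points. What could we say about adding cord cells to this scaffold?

PiggyBac inserts at TTAA sites scattered through the genome, so electroporating a million cells and keeping the whole resistant pool should give you many independent founders, probably thousands, each with different insertions. I did wonder whether those insertions could change the cells enough to hide a benefit. For that, most of the pool would have to lose its repair activity, or one defective clone would have to take over. An insertion that damages one founder leaves the others untouched, and a takeover is unlikely in the expansion needed here. Neither mCherry nor puromycin resistance is expected to block bone formation or the secretion of repair factors, so I would read the comparison at face value.

You could say that adding three million cord cells gave no detectable improvement in bone fill over this scaffold alone at 12 weeks in juvenile sheep. The cell-free arm has the same gel and mineral, and randomised sites and blinded scoring make it a fair comparison.

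If your five points is the standard deviation, six defects per arm gives a 95% confidence interval on the difference of roughly six or seven points either way. That argues against a substantial gain, such as 30% rising to 40%, while leaving room for a few points. With only 30% filled, there was also plenty of space for an improvement to show. The six-week animals will tell you whether the cells sped up early healing.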